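**Handout: Choosing a baseline**

A researcher studying RNA splicing would naturally trust a published neutral insert to do nothing. Yet such a sequence can contain an overlooked motif that suppresses a splice site. Measured against it, real suppressors appear inactive, so several unrelated inserts make a safer baseline.

A neuroscientist might equally trust light to do nothing in mice lacking a light-sensitive protein. But flashes during a maze task's delay and test can erase their preference for an unfamiliar arm, possibly by distracting them. No preference remains for brain stimulation to abolish.

In both, the control already does what the treatment is meant to do.

**Exercise**

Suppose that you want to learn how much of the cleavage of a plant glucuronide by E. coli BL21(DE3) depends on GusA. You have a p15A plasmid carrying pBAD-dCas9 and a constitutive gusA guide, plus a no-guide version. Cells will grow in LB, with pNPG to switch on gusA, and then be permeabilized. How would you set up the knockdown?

**Solution**

Habit suggests giving both strains 0.2% arabinose. That dose itself suppresses GusA, probably by catabolite repression. The no-guide strain would become a hidden suppressor, like the insert, with as little left to lose as the illuminated mice. Similar cleavage in both strains could then persuade you that GusA hardly contributes.

A panel of controls helps with splicing, but here the growth conditions must change. Omit arabinose, because this construct happens to leak enough dCas9 for good guides to cut activity about 100-fold. Dilute overnight cultures 1:50 into selective LB with 1 mM pNPG, including an extra control without pNPG, and grow for three hours at 37°C. Wash, permeabilize and assay with pNPG first. Look for roughly 100-fold induction in the control, mostly removed by the guide, and then test the plant compound on cells grown that way.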